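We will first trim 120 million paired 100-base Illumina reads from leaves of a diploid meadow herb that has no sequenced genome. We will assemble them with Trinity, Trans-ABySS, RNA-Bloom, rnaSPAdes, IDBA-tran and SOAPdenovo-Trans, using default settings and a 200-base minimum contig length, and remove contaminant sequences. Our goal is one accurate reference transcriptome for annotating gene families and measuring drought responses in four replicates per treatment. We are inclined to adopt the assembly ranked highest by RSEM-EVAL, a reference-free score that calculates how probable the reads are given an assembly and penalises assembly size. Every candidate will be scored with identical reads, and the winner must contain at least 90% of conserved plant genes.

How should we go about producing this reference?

RSEM-EVAL rewards the assembly that best explains your reads, whereas you need one in which each gene is represented once and correctly. Those aims agree fairly well in inbred material, but a meadow herb may be highly heterozygous, and your assemblers will differ in whether they merge or separate alleles.

Would the size penalty prevent duplication? An extra 1,500-base contig costs about 1.4 natural log units per base, or roughly 2,100 in total. If alleles differ at 1% of positions, a typical read from the missing allele carries one mismatch, and removing that mismatch gains about five units. Around 400 reads therefore pay for the second copy, which is only a few per million in your data. The score could thus favour separate alleles for thousands of genes, inflating gene families and splitting drought counts, although labs report mixed results on how much duplication it tolerates. Your 90% threshold would not catch this, because duplicated genes still count as present.

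Leaf expression is also very uneven. Photosynthetic transcripts supply a large share of the reads, so small improvements to them can outweigh the loss of rare regulators. Conserved genes offer limited reassurance about these, and another assembler may recover what the winner misses. Sequencing depth worries me less, since yours is ample provided both treatments contribute reads. Contaminant removal should not distort the ranking much either, if applied consistently.

I am fairly confident that taking the top scorer risks a redundant yet incomplete reference, although the extent depends on your plant's heterozygosity. I would pool the six cleaned assemblies, select representative transcripts by coding sequence with EvidentialGene, and group alleles and isoforms for counting at gene level, keeping RSEM-EVAL as a diagnostic. Check that the result retains your 90% completeness with few duplicates among normally single-copy genes. Because this reduction can also merge recent paralogues, inspect alignments and gene trees for the families you care about before reporting their sizes.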